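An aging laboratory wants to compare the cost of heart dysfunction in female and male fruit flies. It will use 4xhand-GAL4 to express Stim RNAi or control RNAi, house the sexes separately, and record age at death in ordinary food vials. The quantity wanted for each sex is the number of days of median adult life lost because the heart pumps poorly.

Start with what shortens each group's life. Let L be the control median. Knockdown flies lose H days through the heart. They also develop damaged wings, probably because hand is active in the wing hearts, and lose another W days, plausibly by becoming trapped. Treating these losses as roughly additive gives:

Intact deficit = L − (L − H − W) = H + W.

Controls have healthy wings, so W never cancels. Now take the wings off both groups, at a shared handling cost C:

Wingless deficit = (L − C) − (L − C − H) = H.

The procedure follows. To eliminate W, remove both wings on eclosion day. To cancel C, clip every fly of every genotype with identical anesthesia. Subtract Kaplan–Meier medians within each sex, using at least three independent cohorts of about 30 per genotype.

In males, H + W may be about 2.5 times H. That ratio is weakly supported and cannot be assumed for females, so retain intact groups and obtain W by subtracting the deficits. Finally, H could still include effects from other tissues. Test it against tinC-GAL4 knockdown, which leaves wings unharmed.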